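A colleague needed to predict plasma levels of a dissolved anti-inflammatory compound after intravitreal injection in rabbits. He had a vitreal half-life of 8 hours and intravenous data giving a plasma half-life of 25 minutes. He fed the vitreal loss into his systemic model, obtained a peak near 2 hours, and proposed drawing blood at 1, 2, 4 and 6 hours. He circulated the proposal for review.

Vitreal half-life times departure from the vitreous, and arrival in blood can be much later. His samples could all precede a peak half as high near 12 hours.

He should simulate both direct transfer and a transit compartment B, with dB/dt = k1·A − k2·B, where k1·A is vitreal outflow and k2·B enters plasma. He can start k2 near k1, then fit it to post-injection plasma with vitreal and systemic rates fixed. Findings vary between labs, and some drugs peak early, so he should check by sampling densely from the first hour through 24 hours, finishing at 48.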